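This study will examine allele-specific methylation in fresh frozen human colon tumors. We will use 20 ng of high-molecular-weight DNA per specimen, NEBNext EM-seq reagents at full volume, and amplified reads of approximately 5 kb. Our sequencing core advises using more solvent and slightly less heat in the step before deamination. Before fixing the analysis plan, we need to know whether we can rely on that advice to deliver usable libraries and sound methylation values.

Without the change, denaturation in 20% formamide at 85 °C would still produce libraries, but that condition recovers less from small amounts of long DNA, and the deficit is easily blamed on the specimens.

Yes, we can rely on the advice. The higher yield is established for about 1–50 ng of human cell-line DNA at our read length, the recipe also works on fresh frozen tissue, and its methylation values agree well with those from short-read EM-seq.

Following TET2 treatment and bead purification, each sample will be recovered in 6.6 µL of elution buffer and brought to about 67% formamide by adding 13.4 µL. It will spend 10 minutes at 80 °C and be chilled without delay. Deamination will follow in 100 µL with no intervening purification, as APOBEC functions at the resulting 13% or so.

We will report yield, read length and control conversion before comparing alleles. Formalin-fixed blocks will not be substituted, because they give libraries of only about 1 kb. All frozen specimens will receive the recommended treatment.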